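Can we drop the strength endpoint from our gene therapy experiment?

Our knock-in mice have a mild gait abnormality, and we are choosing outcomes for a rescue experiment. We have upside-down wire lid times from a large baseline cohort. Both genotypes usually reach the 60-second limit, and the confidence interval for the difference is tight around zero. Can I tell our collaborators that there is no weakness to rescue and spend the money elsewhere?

You could be discarding an outcome with a large, treatable deficit. Impaired mice can equal controls on a lid by parking in one spot, using their hind feet as hooks and curling their tails round the wire. Your interval describes lid time, and strength remains unresolved.

Before choosing endpoints, film some untreated animals and score those holds and time spent moving. Then mount a 3 mm metal rod, about 90 cm long, between posts some 60 cm over padding. Let each mouse grasp it for three trials, capped at 60 seconds. Note falls, hind paw raising and travel, and credit arrival at a post as success. Healthy animals usually inch along underneath, while impaired ones dangle by their forelimbs.

Compare genotypes trial by trial with Welch's test, or censor successes at the cap if there are many. If most controls manage after practice and mutants visibly struggle, size your rescue experiment on rod performance, remembering that it also reflects coordination and trunk control. This advice rests on a single line, so let your pilot decide.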